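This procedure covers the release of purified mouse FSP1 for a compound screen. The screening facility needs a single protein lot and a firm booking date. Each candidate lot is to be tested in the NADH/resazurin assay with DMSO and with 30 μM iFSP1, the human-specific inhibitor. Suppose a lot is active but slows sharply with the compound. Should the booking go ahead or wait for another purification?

The 30 μM dose exceeds the mouse IC50. In this assay iFSP1 inhibits purified mouse FSP1 at roughly 13 μM and human at 0.3 μM, so good lots slow down too.

1. Titrate iFSP1 against verified mouse and human enzyme, because one high dose inhibits both.
2. Include the candidate at the mouse reference's concentration, so that they are comparable.
3. Normalize initial slopes to DMSO and fit against log dose, to show the inhibition expected here.
4. Expect the lot to match the mouse curve, and confirm the booking when it does.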